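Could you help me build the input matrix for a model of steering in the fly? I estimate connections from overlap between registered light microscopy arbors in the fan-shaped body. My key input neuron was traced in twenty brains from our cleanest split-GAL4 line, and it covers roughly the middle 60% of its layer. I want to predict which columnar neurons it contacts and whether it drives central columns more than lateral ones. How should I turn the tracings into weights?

Most people would average the tracings and give zero weight to columns outside the arbor. That would build your prediction on an extent seen with only one driver. A line can apparently truncate the neurons it labels, and averaging preserves the loss. Your central bias could come entirely from those zeros.

Settle the extent before calculating weights. Measure arbor width divided by layer width for other known types in your line, including those in multicell brains, and compare with the same types in other lines. Several types shortened only in yours would implicate the driver.

Next, find your neuron in an electron microscopy reconstruction from another genotype, or with an independent driver under the same reporter and protocol. Match it by soma, tract and other arbors. Calculate overlap using the partial arbor if that source reproduces it, and the full arbor if it spans the layer.

Without confirmation, run the model with both 60% and full coverage, and flag every prediction that changes. Nobody knows how common truncation is or how much it typically removes, so no standard correction exists.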